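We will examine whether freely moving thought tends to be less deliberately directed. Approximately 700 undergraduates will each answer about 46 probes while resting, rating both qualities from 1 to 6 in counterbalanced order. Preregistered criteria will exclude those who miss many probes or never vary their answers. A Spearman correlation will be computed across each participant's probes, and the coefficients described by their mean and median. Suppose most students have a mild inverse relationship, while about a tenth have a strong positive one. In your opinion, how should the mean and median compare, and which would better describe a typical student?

It helps to start with what goes into each coefficient. Spearman's correlation is most at home with independent observations and few ties, whereas yours come from successive ratings on six-point scales. Ties are handled by average ranks, although they can limit the coefficient for students who use only two or three categories. With 46 probes, each estimate will also have a standard error of roughly 0.15, somewhat more if consecutive thoughts resemble each other. This blurs individual values and gives some truly negative students positive estimates, but it is far too little to hide a strongly positive subgroup or unsettle the centre of 700 people.

You might also wonder whether the positive tenth are simply giving similar answers to both questions, which your exclusion for unvarying answers would miss. Their raw responses deserve a look before you interpret them psychologically. Whatever their origin, though, they affect the two summaries in the same way.

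As a rough illustration, put 90% of students around −0.20 and 10% around +0.70. The mean is then −0.11. The median falls at about the 56th percentile of the majority group, which is around −0.17 if that group's standard deviation is 0.2. The mean responds to how far away the positive students lie, while the median responds only to how many there are.

You should therefore expect a right-skewed distribution, with the mean higher than the median, most likely meaning less negative. If the majority's relationship is very weak, the mean could reach about zero. The median better describes a typical student, who shows a mild tendency for freer thought to be less directed. Report both with a histogram and the proportion of negative coefficients, since neither summary reveals the minority with the opposite pattern.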